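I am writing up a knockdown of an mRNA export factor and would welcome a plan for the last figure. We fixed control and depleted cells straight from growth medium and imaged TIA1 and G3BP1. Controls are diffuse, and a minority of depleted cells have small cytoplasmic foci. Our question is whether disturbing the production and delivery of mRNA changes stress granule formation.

Reporting that the knockdown promotes stress granules could get both the structure and the direction wrong. Madrasin also produces G3BP1/TIA1 foci, but they lack eIF3b, eIF4B and RPS6 and survive cycloheximide and ISRIB. Splicing inhibition actually suppresses canonical granules, probably by depleting cytoplasmic mRNA. Your knockdown might too, though that needs testing directly.

Build the figure around four groups: control and depleted cells, each with or without a final 30 min of 0.25 mM arsenite. Only stressed controls have enough granules to expose a loss. Compare positive-cell percentages and granule areas at several depletion times, nesting areas within experiments. Repeat with thapsigargin and an independent export block.

Use the arsenite controls to benchmark your foci as well. Take line profiles for eIF3b, eIF4B and RPS6, test cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM, 3 h), and blot phosphorylated and total eIF2α. Write "stress-like granules" unless the combined evidence supports more.

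If assembly falls, check by FISH whether cytoplasmic mRNA has fallen, and verify that arsenite still triggers eIF2α phosphorylation.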